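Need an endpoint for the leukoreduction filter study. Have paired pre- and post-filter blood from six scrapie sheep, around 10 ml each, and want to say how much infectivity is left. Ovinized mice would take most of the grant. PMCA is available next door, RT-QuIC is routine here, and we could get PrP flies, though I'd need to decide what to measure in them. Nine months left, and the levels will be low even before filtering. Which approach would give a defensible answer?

I'd use limiting-dilution PMCA as the primary endpoint, since it has a good record with scrapie sheep blood and fits nine months. It measures seeding activity, so report log reduction in that, and add flies to support a claim about infectivity.

Spend the first two months checking that your neighbours' substrate amplifies your isolate and detects pre-filter blood. Aliquot once, reserving half, and spike filtered negative blood to check inhibition. Then run coded pairs together in threefold dilutions, with about eight replicates, four rounds and plenty of negative blood controls. Test plasma as well as any cell pellets, because filters largely miss cell-free prions.

Calculate titres per ml of original blood, with confidence intervals and sheep as the unit. Report negatives as upper limits, since low starting titres cap the reduction you can show.

Order ovine PrP flies now. Feed larvae pre-filter, post-filter or matched normal blood fractions, include non-PrP flies, and use at least three vials per sample. Measure weekly climbing and survival, because head RT-QuIC can stay negative in flies fed infected blood, even before filtering. Look for faster decline than with normal blood, in PrP flies only. This is supporting evidence, with no validated cutoff or formal proof that prions cause it, so check in the pilot that pre-filter and normal blood separate.

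RT-QuIC directly on blood with bead capture is the fallback if PMCA fails the pilot, though blood inhibits it. If your funder requires mammalian infectivity, price a small mouse study on pooled samples, but it would probably outlast the grant.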